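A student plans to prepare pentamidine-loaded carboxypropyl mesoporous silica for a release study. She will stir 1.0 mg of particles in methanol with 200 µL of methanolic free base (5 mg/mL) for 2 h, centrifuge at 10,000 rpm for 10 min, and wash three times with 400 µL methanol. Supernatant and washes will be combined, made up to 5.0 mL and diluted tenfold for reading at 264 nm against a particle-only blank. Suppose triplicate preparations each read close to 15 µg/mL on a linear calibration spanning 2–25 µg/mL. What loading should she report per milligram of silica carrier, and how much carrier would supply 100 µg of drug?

Absorbance at 264 nm responds to pentamidine's aromatic amidine groups in solution, so this assay measures unbound drug and infers loading by difference. The input is 200 µL at 5 mg/mL, or 1,000 µg. If the particles bound nothing, recovery in 5.0 mL followed by tenfold dilution would give 20 µg/mL. That value and the observed 15 µg/mL both lie within the calibration, and their 25% difference is well beyond ordinary photometric error.

Fine particles escaping centrifugation could scatter light, and leached material could absorb, hiding some uptake. However, silica and carboxypropyl groups absorb very little at 264 nm, the particle-only blank corrects for most background, and any remainder is diluted tenfold. Shifting the loading by even a tenth would require an uncorrected signal equivalent to 0.5 µg/mL, roughly 0.04 absorbance units, which is unlikely here.

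Conversely, drug lost elsewhere would be counted as loaded. Explaining the result this way would require 250 µg to precipitate, stick to the tube or remain in trapped liquid. The drug is already dissolved in methanol and is only diluted further, wall adsorption from this solvent should be slight, and three washes recover nearly all the entrained solution. Because the washes are pooled, any drug they strip off is correctly counted as unbound. The apparent uptake, about 0.7 mmol/g, is also reasonable for a strong base pairing with grafted carboxylic acids.

The unbound amount is therefore 15 µg/mL × 10 × 5.0 mL = 750 µg, leaving 250 µg bound. She should report about 250 µg of pentamidine free base per milligram of silica carrier, equivalent to 20% of the loaded material by weight. Supplying 100 µg of drug requires 0.40 mg of carrier, which corresponds to 0.50 mg of dry loaded particles.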